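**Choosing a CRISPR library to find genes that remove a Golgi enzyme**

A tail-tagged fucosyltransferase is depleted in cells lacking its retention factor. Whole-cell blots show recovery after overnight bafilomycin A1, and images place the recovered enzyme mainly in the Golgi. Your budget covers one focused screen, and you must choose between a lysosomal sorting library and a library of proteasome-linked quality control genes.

**Likely error.** Rejecting the lysosomal library on these images could aim the whole screen at the wrong pathway. Extended bafilomycin exposure appears to stop some proteins from leaving the Golgi, even when they would otherwise end up in lysosomes. Band recovery cannot distinguish this from inhibited digestion.

**Remedy.** Establish the route before ordering. Grow control and mutant cells without bafilomycin, and split each into an untreated arm and an arm given pepstatin A, E64d and leupeptin for the final 24 hours. Recover lysosomes magnetically from detergent-free postnuclear supernatants after a 24-hour feed of dextran-coated magnetite and a 24-hour chase. Exclude Golgi and endoplasmic reticulum contamination. Blot for the tail tag, including long exposures of the region below about 25 kDa, and divide each signal by LAMP1. Remnants may be detectable there even when lysosomes look unstained.

**Decision.** Choose the sorting library if mutant lysosomes show excess enzyme with fragments, or an excess once proteases are inhibited. A weak untreated lane may simply reflect fast digestion. Inhibitors do not reveal delivery in every line, so seek positive evidence of proteasome involvement before choosing the alternative.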